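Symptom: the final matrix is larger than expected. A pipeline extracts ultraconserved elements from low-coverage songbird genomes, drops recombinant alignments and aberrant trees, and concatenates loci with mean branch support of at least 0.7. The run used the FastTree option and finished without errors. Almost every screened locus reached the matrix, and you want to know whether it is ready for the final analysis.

The likely cause is a threshold meant for IQ-TREE. FastTree's SH-like supports are typically much higher than rescaled SH-aLRT supports, so a setting that would discard around half the loci may discard very few.

To confirm this, rerun a sample with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Take each tree's mean over all internal branches, zeros included, and divide by 100. If many loci now fall below 0.7, the high pass rate came from the program. Do check, because the evidence for the gap comes from closely related bacteria, and your loci may really be strong.

The best fix is to score all loci with that command, allowing roughly five times the runtime. If you cannot, score about 50 representative loci in both programs, find the FastTree threshold that best matches IQ-TREE's decisions, and verify it on different loci. Expect it to exceed 0.7. This recalibration is sensible but untested, so abandon it if the programs rank loci very differently. Record the program, model and retained fraction with the threshold.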